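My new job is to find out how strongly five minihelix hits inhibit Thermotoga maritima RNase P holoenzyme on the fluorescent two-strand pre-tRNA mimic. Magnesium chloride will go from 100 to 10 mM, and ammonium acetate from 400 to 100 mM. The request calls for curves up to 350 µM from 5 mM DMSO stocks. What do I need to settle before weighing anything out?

I'd be at 7% DMSO. The minihelix assay's 30% allowance doesn't transfer, as people running the mimic manage only about 2%, and normalizing to vehicle would hide the damage. I'll measure uninhibited triplicate rates in no solvent, 7% DMSO and 10% PEG 200, each scaled to its own uncleaved and cleaved standards. PEG is used successfully here, but I have no rate comparison to lean on. If DMSO matches a clearly active solvent-free reaction, I'll keep it. If it lags, I'll switch to PEG 200 stocks at 10% final, once I've seen activity hold and the compounds dissolve.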